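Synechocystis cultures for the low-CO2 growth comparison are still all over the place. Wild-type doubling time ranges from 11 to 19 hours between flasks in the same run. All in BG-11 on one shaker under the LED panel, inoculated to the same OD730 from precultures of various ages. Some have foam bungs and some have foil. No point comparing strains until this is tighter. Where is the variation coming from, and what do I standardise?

The closures are my first suspect. At low CO2, growth is usually limited by gas exchange, and crimped foil leaks very differently from flask to flask. Preculture age comes next, followed by uneven light. Sort your existing doubling times by closure, preculture and position, as the culprit may already be visible.

- Use identical dry foam bungs without foil, in matching flasks with the same fill, such as 50 mL in 250 mL at about 120 rpm.
- Take precultures through two rounds of exponential growth under the test conditions, then inoculate at OD730 0.05. Matching OD does not make old cells behave like young ones.
- Measure light at every position, since panels fade towards the edges. Use spots within about 10% of your target, say 50 µmol photons per square metre per second, and check that they all sit near 30 °C.
- Use one batch of BG-11 buffered at pH 8 with 20 mM HEPES, because pH and added carbonate both affect the carbon supply.
- Fit log OD over the same early range, using at least four points and diluting readings above 0.4. Growth turns linear as carbon or light runs short, which inflates doubling times.

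Then run six wild-type flasks from one preculture. Agreement within about 10% is good enough to start comparing strains in randomised positions. If they still scatter, switch to bubbling with humidified air at matched flow.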